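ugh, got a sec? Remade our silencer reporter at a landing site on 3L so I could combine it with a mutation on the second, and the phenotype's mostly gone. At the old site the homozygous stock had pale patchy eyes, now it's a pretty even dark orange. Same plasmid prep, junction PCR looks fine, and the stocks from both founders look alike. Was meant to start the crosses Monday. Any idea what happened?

It's most likely the landing site. Silencers are very sensitive to surrounding chromatin, and two matching founders with good junctions make a damaged construct unlikely.

Before Monday, check that the new flies are really homozygous, since a lingering TM3 or TM6 would hide pairing-sensitive silencing. Compare both stocks at the same age, sex and rearing temperature, ideally 25°C, because older or cooler-raised flies can look darker. If you have the empty reporter at the 3L site, compare its heterozygotes and homozygotes with yours. Mini-white alone can far more than double its pigment in homozygotes, so dark orange could still hide usable silencing.

If the silencing still looks too weak, use the old insertion. Assuming it's on the second, cross it to your mutant on Monday, collect females carrying both, and recover recombinants over CyO, confirming the mutation by PCR or complementation. That adds about two generations. If the loci are very close, reinject at a third chromosome site known to support silencing.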